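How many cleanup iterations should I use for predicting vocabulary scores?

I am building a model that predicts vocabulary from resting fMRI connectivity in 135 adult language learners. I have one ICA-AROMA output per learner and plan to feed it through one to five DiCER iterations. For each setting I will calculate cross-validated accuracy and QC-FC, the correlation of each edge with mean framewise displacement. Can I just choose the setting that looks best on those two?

You first need to know how far those scores move when nothing changes except ICA's random start. Different starts remove different components, the effect persists across a whole sample, and DiCER compounds it by fitting to different residuals. Signed mean QC-FC may wander by something like 0.1, and prediction r by a few hundredths, which can rival the differences between your settings. The evidence is limited to a little single-band data, so measure it yourself.

Go back to your minimally preprocessed images and repeat the entire chain about ten times.

1. Keep the learners, input images, atlas and cross-validation folds constant, along with DiCER's options at each iteration count.
2. Run ICA-AROMA under ten seeds and write them down. Make sure the components really vary, because reused output folders or a hard-coded seed defeat the exercise.
3. From every output, redo tissue signal estimation and regression, DiCER at each count, filtering and connectivity. Reuse no regressors between repetitions, and do not merge their matrices.
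4. Score each repetition separately on signed mean QC-FC, median absolute QC-FC and the accuracy of a freshly trained model.
5. Give the mean, lowest and highest value of each score. Divide the standard deviation across repetitions by the square root of their number, and add more until that error is small compared with the gaps between settings.
6. Where a competing setting falls within another's range, call the ordering run-dependent. Use a paired bootstrap of learners on the run-averaged difference for sampling uncertainty.
7. In every repetition, check signal preservation and the rank correlation of QC-FC with distance between regions.

Do not assume five iterations is safest. More cleaning can narrow QC-FC while making distance dependence, stability and prediction worse. If accuracy guides your choice, estimate final performance with nested cross-validation or untouched data.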